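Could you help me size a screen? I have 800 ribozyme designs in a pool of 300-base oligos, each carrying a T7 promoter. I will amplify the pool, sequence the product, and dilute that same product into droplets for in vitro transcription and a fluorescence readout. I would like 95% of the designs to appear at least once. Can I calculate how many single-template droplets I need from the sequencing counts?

Yes, use those counts. Amplicon forecasts become too optimistic when a pool is cloned, because design frequencies spread out between the PCR product and the colonies. Your droplets receive the PCR product itself, so you are sequencing the material you will sample. Convert each design's count to a read fraction p. Its chance of appearing among n single-template droplets is 1 − (1 − p)^n. Average this over all 800 designs, discounting p for faulty copies, and find the n that gives 0.95. Then make enough droplets to get that many with one template.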